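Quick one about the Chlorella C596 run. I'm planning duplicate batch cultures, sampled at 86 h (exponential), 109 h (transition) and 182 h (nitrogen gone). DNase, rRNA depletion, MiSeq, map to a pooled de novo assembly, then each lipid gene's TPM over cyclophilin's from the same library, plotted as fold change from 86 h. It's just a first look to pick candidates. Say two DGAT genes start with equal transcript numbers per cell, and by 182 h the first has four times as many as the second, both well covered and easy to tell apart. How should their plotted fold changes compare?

TPM measures a transcript's share of the sequenced RNA after adjustment for length. Dividing by cyclophilin's TPM from the same library removes the shared library total, leaving an estimate of DGAT transcripts per cyclophilin transcript. Dividing again by the 86 h value gives the DGAT gene's fold change per cell divided by cyclophilin's fold change per cell. Stable gene-specific biases, such as those from GC content, cancel at this step.

Cyclophilin could itself change during nitrogen starvation. If it fell by half, a DGAT gene that had not changed at all would appear induced twofold. However, both DGAT genes are divided by exactly the same factor. True changes of fourfold and onefold would plot as eight and two if cyclophilin halved, or as two and one half if it doubled. As long as cyclophilin remains measurable, no amount of drift alters the ratio between them. If the two genes actually behaved alike, their plotted values would coincide, so the reference cannot create the gap either.

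Reads shared between related genes or merged contigs could blur a real difference, and sparse MiSeq counts could obscure it. Substantial misassignment or very low counts would be needed to hide a fourfold gap, and neither fits two well-covered, easily distinguished transcripts mapped to one pooled assembly.

At 182 h, the first gene's plotted fold change should therefore be about four times the second's, a separation of two units on a log2 axis, with both starting at a fold change of one at 86 h. Their individual heights are relative to cyclophilin and do not alone establish a rise per cell, but the comparison between them holds and is suitable for picking candidates.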